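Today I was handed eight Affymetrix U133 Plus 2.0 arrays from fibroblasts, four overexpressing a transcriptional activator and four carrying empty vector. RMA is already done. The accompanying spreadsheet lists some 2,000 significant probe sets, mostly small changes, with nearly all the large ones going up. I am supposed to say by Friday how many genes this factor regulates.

Nearly all the large changes go up, and that imbalance makes me suspect intensity-dependent skew surviving RMA. Most small hits might just be sitting on a bent baseline. I'll draw M-versus-A plots before counting anything.

If they curve, I need one rank-invariant set for all eight chips, since fitting everything could erase real activation. I'll alternate ranking with discarding high-rank-variance rows until I have 5,000. Those will anchor each chip's lowess curve against the trimmed-mean reference. I'll subtract the curves from all rows, retest, and treat vanished hits as doubtful, though not disproven.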